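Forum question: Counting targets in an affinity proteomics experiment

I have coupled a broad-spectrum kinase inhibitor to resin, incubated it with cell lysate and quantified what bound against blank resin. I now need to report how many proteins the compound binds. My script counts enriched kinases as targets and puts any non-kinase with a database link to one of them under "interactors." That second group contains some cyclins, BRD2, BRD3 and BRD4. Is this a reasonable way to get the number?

Best answer: That count would probably be too low, because it files three likely targets as passengers. A database link shows that two proteins can associate, but it cannot tell you which one touched your resin.

The acetyl-lysine pockets of bromodomains accept many kinase inhibitors. Ligands as different as VI16743, linkable SB203580 and LY294002 all enrich BRD2, BRD3 and BRD4, although for the first two the evidence stops at enrichment. A compound need not look like an acetyl-lysine mimic to bind. Nor does recovering CDK9 settle anything: broad-spectrum resins bind it themselves, and BRD2 and BRD3 lack the motif with which BRD4 recruits it.

Report the trio as putative direct binders, probably through their bromodomains, with indirect capture not excluded. Keep blank resin as your background, since a kinase-inactive analogue may bind them too.

Then titrate free compound, a BET inhibitor and a selective CDK9 inhibitor in separate pulldowns. The first checks specificity only. Loss with the BET inhibitor, together with retention as CDK9 leaves, supports direct binding. Tracking CDK9 in the third series supports an interactor label.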